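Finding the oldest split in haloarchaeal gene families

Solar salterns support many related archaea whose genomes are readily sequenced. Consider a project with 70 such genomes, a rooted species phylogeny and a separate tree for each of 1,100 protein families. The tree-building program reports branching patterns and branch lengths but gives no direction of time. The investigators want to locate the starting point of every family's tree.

Such trees arise through inheritance, duplication, loss and horizontal transfer, overlaid with reconstruction error. Although frequent transfer suggests making transfers cheap, parsimonious reconciliation roots better at loss/duplication/transfer costs of 1/2/5 than 1/2/3. Even then, heavy transfer drags roots tipward. Therefore start with minimal ancestor deviation, the root giving the lowest root mean square of 2d(a,i)/d(i,j) − 1, where d is path length and a is the ancestor of each leaf pair i,j. Reconcile, and retain that root above approximately 0.05 transfers per leaf (0.1 for virtually correct trees). Below this, use the 1/2/5 root.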